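In mouse back skin, an Lrig1-CreER × LSL-tdTomato trace induced efficiently at E16.5 is not confined to the upper dermis. In adults, label accumulates in the dermal sheath and also appears in the reticular layer and in occasional Sca1+ cells of the adipocyte layer. If you treat reticular dermis as a negative control, you risk discarding good animals or mistaking baseline label for treatment-induced migration or fate change.

One way to obtain this pattern is to give pregnant females 25 μg/g tamoxifen intraperitoneally. Expect it in both telogen and anagen, and also after repeated topical 4-hydroxytamoxifen from 8 weeks of age. The pattern is not established in younger skin, at other sites or with other reporters, but score the deep layers there anyway.

Efficient induction is a possible explanation for the breadth. Sparse induction marks mainly arrector pili and dermal papilla, although efficiency is not established as the reason for that difference. Another possibility is tamoxifen-independent recombination after birth, since almost half of fibroblasts express Lrig1 in anagen, against only a few in telogen. If that occurs, deep labelled cells need not descend from E16.5 Lrig1+ cells.

To find how much label your induction caused, include about three never-induced mice alongside the induced ones, matched for genotype, age and hair cycle stage. For each animal and compartment, divide tdTomato+ PDGFRα+ cells by all PDGFRα+ cells, keeping the dermal sheath separate from reticular fibroblasts. Attribute only the excess over background to your induction. If neither group has label in the reticular or adipocyte layers despite good upper dermal labelling in induced mice, treat the trace as restricted under your conditions.

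Sca1 is one usable marker for adult lower dermal cells, as Dlk1 protein is lost after birth. Do not use CD26 to identify adult papillary cells, because most telogen fibroblasts carry it.

Expecting a layer-restricted trace remains right for Dlk1-CreER. Induced at E16.5 with 75 μg/g tamoxifen, its label stays in the lower dermis of adult telogen skin. Ordinary scoring also works if you ask only whether anatomically identified dermal papilla or arrector pili cells carry label.

Treatments can alter the Lrig1 pattern: the TGF-β inhibitor RepSox produces labelled adipocytes, so count these separately from their stromal neighbours. Plan for deep label from the start, score every dermal compartment, and judge any treatment effect against identically induced, vehicle-treated animals.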